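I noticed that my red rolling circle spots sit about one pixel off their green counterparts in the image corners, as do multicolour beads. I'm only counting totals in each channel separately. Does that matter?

No, a one-pixel shift won't affect separate channel totals. The beads show that the offset is optical, almost certainly ordinary lateral chromatic aberration, so carry on counting. If you later want to identify spots carrying both colours, use a bead image to register the channels first.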